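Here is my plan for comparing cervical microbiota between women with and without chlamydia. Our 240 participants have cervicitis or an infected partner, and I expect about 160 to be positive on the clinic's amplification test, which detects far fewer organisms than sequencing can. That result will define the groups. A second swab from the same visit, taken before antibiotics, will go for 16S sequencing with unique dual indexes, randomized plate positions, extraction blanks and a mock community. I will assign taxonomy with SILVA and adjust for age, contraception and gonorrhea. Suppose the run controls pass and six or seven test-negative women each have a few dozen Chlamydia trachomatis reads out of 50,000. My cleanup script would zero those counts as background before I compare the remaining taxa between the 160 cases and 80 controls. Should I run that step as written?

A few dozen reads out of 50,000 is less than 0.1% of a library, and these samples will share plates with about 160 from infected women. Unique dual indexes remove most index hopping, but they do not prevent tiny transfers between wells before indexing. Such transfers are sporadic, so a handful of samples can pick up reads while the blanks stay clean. The same 160 infections have another consequence, though, because they are only the ones the clinic caught. Its test can detect very few organisms in a tube, yet still miss a woman whose swab sampled a light infection poorly, and you are sequencing a different swab. Taking 95% to 97% as an illustrative clinical sensitivity, you would expect roughly five to eight infected women to be labelled negative. That is about as many as your script would clean up, and light infections could well give only a few dozen reads.

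The counts therefore cannot be assumed to be background. Transfer and infection can look alike in this table, but only infection should reappear in material that never shared those plates.

Hold the step, and have separately extracted cervical specimens from those women tested in replicate by qPCR specific for C. trachomatis. Run specimens from a few women negative by both methods with them, to check that the assay is not finding traces everywhere. Then count the confirmed women as cases and make your comparison with the corrected groups, even if they are no longer 160 and 80.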